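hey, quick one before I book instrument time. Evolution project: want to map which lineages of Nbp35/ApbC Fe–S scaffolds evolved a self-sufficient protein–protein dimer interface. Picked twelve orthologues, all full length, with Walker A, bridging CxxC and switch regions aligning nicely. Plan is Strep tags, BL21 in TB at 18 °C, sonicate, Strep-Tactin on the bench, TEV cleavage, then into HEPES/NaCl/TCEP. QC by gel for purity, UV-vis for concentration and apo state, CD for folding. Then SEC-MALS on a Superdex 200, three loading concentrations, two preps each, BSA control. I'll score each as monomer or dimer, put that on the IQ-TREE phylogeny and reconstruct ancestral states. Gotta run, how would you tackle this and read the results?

For the tree to mean anything, each dimer we score has to be held together by protein contacts alone, so let's see what else could hold it. The tags are cleaved, and fresh TCEP should prevent disulfides between the CxxC motifs. ATP could favour association, but we add none, and substantial retained nucleotide should show near 260 nm. MALS handles odd shapes, CD catches gross misfolding, and three loadings help expose weak equilibria.

The obvious remaining bridge is the Fe–S cluster. Bench purification will probably destroy much of it, and survivors should absorb around 400 nm. But calling a protein apo by UV-vis only works if whatever occupies the site has a colour. Here, two exposed CxxC motifs can offer four thiolates across the interface, which also makes an excellent zinc site. Zinc is available from TB and the cells, can occupy vacant cluster sites, and gives no visible absorption. TCEP keeps those cysteines ready to bind while doing little to remove metal, and the plan lists no chelator.

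We could therefore have a pure, folded, colourless dimer that depends on one zinc ion, whose 65 Da is far below what MALS can resolve. A tight bridge could persist at all three loadings and in both preps. Since the orthologues may differ in zinc retention despite sharing the motif, we would risk reconstructing the history of metal capture and calling it interface evolution.

I would book the time with two additions. First, treat part of each prep with EDTA under reducing conditions and run it with roughly 1 mM EDTA beside the untreated sample. Second, confirm by ICP-MS that the treated, desalted protein carries far less than one zinc or iron per dimer. We then score self-sufficiency only where the metal-free protein still dimerises, and read dimers that separate but pass your CD check as probably metal-dependent. I am fairly confident this risk is real, though I cannot say how many orthologues it affects.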